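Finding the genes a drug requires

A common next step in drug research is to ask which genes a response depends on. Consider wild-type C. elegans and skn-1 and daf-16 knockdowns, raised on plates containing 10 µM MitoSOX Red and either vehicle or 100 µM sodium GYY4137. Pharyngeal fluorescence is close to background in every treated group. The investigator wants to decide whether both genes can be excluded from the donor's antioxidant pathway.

Neither gene can be excluded until the response is shown to be biological. GYY4137 can quench MitoSOX on a shared plate. This would darken every group and make any gene seem dispensable, and normalizing to vehicle cannot recover the missing information.

Support for this interference is sparse, so begin by testing it without worms. Incubate seeded plates holding vehicle (V), donor (G), dye with vehicle (DV), and dye with donor (DG), prepared as in the experiment. Inspect their color and fluorescence, then measure equivalent mixtures in buffer containing xanthine and xanthine oxidase. Retained signal is (DG − G) / (DV − V). If it falls reproducibly below one, the genetic comparison must be repeated.

For the repeat, pilot treatment without dye, followed by three M9 washes and brief staining in darkness on identical donor-free plates. Clear the gut for one hour on reagent-free seeded plates, and image the terminal bulb at fixed settings. Check carryover and membrane potential in each background. Ask whether a knockdown weakens the response only after an independent redox readout confirms that wild-type animals respond at all.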